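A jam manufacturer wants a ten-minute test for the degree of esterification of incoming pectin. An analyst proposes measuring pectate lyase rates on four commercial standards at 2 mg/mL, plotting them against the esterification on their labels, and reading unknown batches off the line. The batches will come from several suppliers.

1. Why might the line misgrade a batch?

Labels can be wrong, and rates can track molecular weight more closely than esterification. Also, when esterification changes Km much more than Vmax, pectins that are easily distinguished in dilute solution can react alike at 2 mg/mL.

2. What should the analyst check first?

She should measure the standards' esterification, size distribution, galacturonic acid and acetylation. She should then sonicate part of a methylated standard, confirm that it shrank without losing esters, and test it alongside untreated material and polygalacturonic acid at 0.1 and 2 mg/mL. A response to sonication means that rate alone cannot specify esterification.

3. What would justify adopting the test?

The esterification response must survive allowing for size. She can regress rates for roughly fifteen pectins on the four standardized properties plus esterification squared, refitting without each in turn. Curves on large pectins near 0, 55 and 80% esterification will show which concentrations discriminate. She should keep grading deliveries by titration unless the assay, with any necessary corrections, accurately predicts pectins left out of its calibration.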